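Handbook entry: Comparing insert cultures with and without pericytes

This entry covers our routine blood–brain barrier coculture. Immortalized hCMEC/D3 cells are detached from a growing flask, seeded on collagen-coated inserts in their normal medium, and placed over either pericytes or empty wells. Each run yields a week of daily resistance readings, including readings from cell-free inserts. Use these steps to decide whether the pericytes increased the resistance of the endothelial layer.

1. Note the endothelial source, because it determines the plating procedure. Brain endothelium made from iPSCs should receive 10 µM Y-27632 for 24 hours after replating, since a stressed control can make recovery with pericytes resemble induction. This assay uses an immortalized line that is routinely passaged without the drug, so seed it as usual.
2. Keep medium and feeding times identical between groups, because either can shift resistance.
3. Take readings at a consistent temperature and electrode position, since small artifacts matter in a low-resistance line.
4. Subtract the coated blank and multiply by membrane area. This removes the contribution of filter and fluid and gives TEER in Ω·cm². Values in the tens are normal for hCMEC/D3 and do not signal plating damage.
5. Average replicate inserts and compare groups within each of at least three independent runs, because inserts seeded together share their history.
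6. Report a reproducible increase as a pericyte effect on paracellular tightness. The ordinary monoculture is the appropriate control here, and no inhibitor groups are required.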